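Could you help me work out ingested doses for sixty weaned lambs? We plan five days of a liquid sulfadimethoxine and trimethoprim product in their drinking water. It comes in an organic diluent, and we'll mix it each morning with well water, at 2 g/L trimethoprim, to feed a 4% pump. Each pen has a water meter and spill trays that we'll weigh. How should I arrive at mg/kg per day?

Spillage is the usual concern, but your trays let you subtract it.

I would look instead at the journey: two substances of unequal solubility have to wait in a concentrate and then travel through pipes. Whatever leaves solution can stay behind while the rest moves on, so the proportions that arrive need not be those on the bottle.

Here trimethoprim is the vulnerable one, held at 25 times drinking strength. It can reach troughs at about 5% of target while sulfadimethoxine is near target, probably because it precipitates. This can happen even with organic diluent and a fresh, uniform-looking stock, so a dose based on the label could be over ten times too high.

Each drug therefore needs its own assay where the lambs drink. Sample the stock and several troughs before each renewal and about 1, 4, 8 and 12 hours afterwards. For each drug, multiply trough concentration (mg/L) by water intake (L/kg) in each interval, and sum over the day. If either goes unassayed, report it as "not determined", footnoting the nominal dose with a warning that delivery may have been far lower.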